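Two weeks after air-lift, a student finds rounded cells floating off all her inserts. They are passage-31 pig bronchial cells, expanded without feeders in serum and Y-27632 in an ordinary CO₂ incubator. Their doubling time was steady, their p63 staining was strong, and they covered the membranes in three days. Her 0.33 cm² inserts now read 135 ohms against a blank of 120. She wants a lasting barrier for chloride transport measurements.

**1. What does the reading show, and what is the likely cause?**

Resistance is (135 − 120) × 0.33, or about 5 Ω·cm², so the barrier is gone. The leading suspect is long expansion at ambient oxygen. Such cells divide, stain and reach confluence normally, yet almost always come apart during differentiation. Nobody yet knows why.

**2. Would differentiating her remaining cells in low oxygen help?**

No. The oxygen that matters most is what they experienced while multiplying. She should isolate fresh cells and expand them throughout at 2% O₂ and 5% CO₂ with 10 µM Y-27632. She should then differentiate at ambient oxygen, keeping the inhibitor to limit gaps.

**3. How will she know whether the change worked?**

She should follow inserts at her intended passage for three weeks or more, with and without inhibitor. Continued attachment, sustained resistance, which can exceed 1,000 Ω·cm², and staining for both cilia and mucins indicate success. Checking every donor matters because the supporting evidence is sparse and late cultures vary.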